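A control that does a little of what your treatment does will make the treatment look weak. Fly researchers silence neurons with a toxin, and use an inactive version as their control. Yet that version can dull a larva's attraction to pheromone, possibly through indirect toxicity, so the full deficit is understated.

Biochemists meet this when asking whether a protein bursts red blood cells. Cells burst in plain buffer too, while added protein can protect them, probably by coating surfaces. Subtract the buffer reading and real activity disappears. Both baselines have effects of their own.

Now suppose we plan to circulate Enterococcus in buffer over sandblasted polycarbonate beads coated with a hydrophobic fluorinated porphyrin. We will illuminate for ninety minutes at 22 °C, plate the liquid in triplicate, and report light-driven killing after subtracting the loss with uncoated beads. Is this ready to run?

Notice that our control exposes a surface that the treatment covers up. Whatever that surface does gets deducted, whether or not it happens in the test. Like plain buffer, bare beads may cause extra losses, and we would undersell the porphyrin.

You might expect a water-repellent coating to catch more bacteria. But on roughened acrylic, a fluorinated sensitizer can almost abolish the loss of E. coli, probably by reducing adhesion. For our beads that is only a suspicion, so extend the plan. Run coated and bare beads, each lit and dark, in triplicate. Take lit minus dark log reduction for each surface, then subtract the bare difference from the coated one.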